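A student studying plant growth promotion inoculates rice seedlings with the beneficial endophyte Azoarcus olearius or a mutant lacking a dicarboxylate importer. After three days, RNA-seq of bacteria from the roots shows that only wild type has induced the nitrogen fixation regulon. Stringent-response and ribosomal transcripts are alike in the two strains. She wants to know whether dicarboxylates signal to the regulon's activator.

**1. What else could explain the result, despite those similar transcripts?**

The mutant may be alive but unable to switch anything on. Sequencing measures each transcript's share of the RNA, which can look normal when synthesis has largely stopped. Evidence for this comes from a single species in macrophages, so it needs testing in roots.

**2. What should she do before studying the activator?**

She should equip both strains with an unrelated inducible fluorescent reporter and check it in culture. She then pulses colonized roots soon after entry and, in other seedlings, on day three. Vehicle controls set each threshold, and an independent label reveals all bacteria. For every replicate she calculates positive cells divided by total cells and takes viable counts.

**3. How should she interpret the outcome?**

An early response proves that inducer reaches a working reporter. Its later loss in viable mutants, while wild type still responds, indicates quiescence. A preserved late response justifies studying specific signalling or local root conditions. Without a wild-type response, the assay tells her nothing.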